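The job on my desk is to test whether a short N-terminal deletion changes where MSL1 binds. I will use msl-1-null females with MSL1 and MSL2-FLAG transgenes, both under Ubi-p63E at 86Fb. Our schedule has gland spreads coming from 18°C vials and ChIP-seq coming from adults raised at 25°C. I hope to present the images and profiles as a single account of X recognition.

I should compare protein levels at the two temperatures, in both glands and adults, before merging anything. Identical genotypes are not enough, because adult females with the wild-type pair hold more of both proteins at 18°C than at 25°C. Whether glands or the deletion behave that way is still unresolved, and an adult blot cannot answer for my spreads.

For each genotype, one cross will supply both incubators. I will collect female third-instar glands at the same stage, plus adult females of equivalent age. Each cool and warm pair goes on one gel in a twofold dilution series, with total protein as my reference. I will detect MSL1, MSL2-FLAG and MSL3, and accept a difference only if a second rearing reproduces it. The deletion and wild type will always be compared at equal copy number and temperature.

Matching levels will leave the schedule intact. A shift up or down will send me first to spreads at 25°C, and I will write the combined account when the binding result holds there too.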